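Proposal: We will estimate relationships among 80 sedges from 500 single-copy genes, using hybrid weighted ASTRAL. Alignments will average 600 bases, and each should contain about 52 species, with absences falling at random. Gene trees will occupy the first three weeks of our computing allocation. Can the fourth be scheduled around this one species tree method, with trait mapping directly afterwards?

Review: The timetable commits to a single method on incomplete inputs, and the ranking of methods can change with how much is absent and where. Hybrid weighted ASTRAL can lose to unweighted ASTRAL-III when scattered absences reach about 80%, for reasons not understood. Such data would need time set aside for Asteroid, unweighted ASTER and ASTRAL-III, lest traits be mapped onto a poorer tree. Loci confined to clades would favour support-weighted ASTRID.

Here, however, 52 species out of 80 leaves 35% missing, at random. That is well within the 20–60% range in which weighting leads, so I support the schedule as written. Compute aBayes supports during the first three weeks, keep the weak branches, and rescale each support s to (3s − 1)/2. Then run hybrid weighted ASTRAL in week four.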